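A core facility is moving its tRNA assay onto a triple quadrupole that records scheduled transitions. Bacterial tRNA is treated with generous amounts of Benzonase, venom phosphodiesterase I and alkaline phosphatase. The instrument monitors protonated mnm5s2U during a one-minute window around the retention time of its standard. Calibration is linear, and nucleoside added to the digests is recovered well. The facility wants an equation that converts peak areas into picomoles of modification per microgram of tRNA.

Start with N picomoles of modified residue in the RNA. Digestion releases an amount F as free nucleoside and leaves D joined to the neighboring uridine. A further amount P can emerge as an unidentified product about 154 Da heavier than the nucleoside. If these account for the residue, then

N = F + P + D.

Stronger digestion shrinks D, but that cleavage apparently feeds P as well as F. Thus, as D approaches zero, F approaches N − P. A nucleoside spike never undergoes cleavage from RNA, so its recovery says nothing about P.

Each form gives an area A equal to its amount times its own response factor r. Substitution gives

N = A(F)/r(F) + A(P)/r(P) + A(D)/r(D).

Divide N by the micrograms of tRNA injected. The procedure follows from these terms.

1. Acquire the missing areas, since a quadrupole selecting only m/z 304.1 discards both other forms. Scan the whole gradient for about 458.1 and 610.1 too, because retention may differ. On a high-resolution instrument, begin at 458.1 ± 0.2 and narrow around the observed mass.
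2. Verify candidates through isotope patterns, modified-base fragments and absence from an enzyme-only blank, then add their transitions.
3. Obtain each response factor. The nucleoside standard supplies only r(F), so setting all three equal makes N semiquantitative.
4. Test the balance by varying enzyme dose and time. N should hold steady while its terms shift. Ideally, also digest a known amount of modified oligonucleotide to test absolute recovery.
5. If P and D are negligible, the equation reduces to ordinary calibration. If they are substantial and uncalibrated, validate another digestion, give F as a lower bound, or claim detection only.

P is known only qualitatively, from one laboratory's negative-mode work, so it must be checked locally and cannot be replaced by a constant.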